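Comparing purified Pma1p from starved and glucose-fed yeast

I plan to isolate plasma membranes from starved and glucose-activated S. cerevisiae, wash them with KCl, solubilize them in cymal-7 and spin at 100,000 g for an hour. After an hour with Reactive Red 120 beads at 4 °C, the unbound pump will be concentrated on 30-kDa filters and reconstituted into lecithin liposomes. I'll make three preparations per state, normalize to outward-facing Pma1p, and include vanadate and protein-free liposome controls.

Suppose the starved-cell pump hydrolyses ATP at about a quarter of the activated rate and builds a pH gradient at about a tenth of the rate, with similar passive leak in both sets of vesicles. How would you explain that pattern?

The telling detail is that pumping falls further than hydrolysis. A tenth divided by a quarter is 0.4, so the starved enzyme builds only about 40% as much gradient per ATP consumed. Having fewer active pumps would lower both rates together, and you have accounted for orientation and passive leak.

Could acetylated tubulin, which can inhibit Pma1p, be coming through with the starved preparation? To silence three quarters of the pumps, it would have to be a substantial component of the purified protein. Pma1p greatly outnumbers tubulin in yeast to begin with, and your salt wash and subsequent purification should widen that gap. Simply switching pumps off would also leave pumping per ATP unchanged, so tubulin is a poor explanation here.

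The pattern is best explained by glucose regulating both the turnover and the coupling of the pump itself. In starved cells, the C-terminal tail holds Pma1p in an autoinhibited state. Glucose triggers phosphorylation of that tail, notably at Ser911 and Thr912, releasing the inhibition, and this covalent change can persist through purification. The activated enzyme hydrolyses ATP about four times faster and moves roughly 2.5 times as many protons per ATP, implying that the starved enzyme often hydrolyses ATP without net transport.

Provided these are initial rates measured under matched conditions, you can report that as a relative gain in coupling efficiency, though it does not give an absolute H⁺/ATP stoichiometry.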